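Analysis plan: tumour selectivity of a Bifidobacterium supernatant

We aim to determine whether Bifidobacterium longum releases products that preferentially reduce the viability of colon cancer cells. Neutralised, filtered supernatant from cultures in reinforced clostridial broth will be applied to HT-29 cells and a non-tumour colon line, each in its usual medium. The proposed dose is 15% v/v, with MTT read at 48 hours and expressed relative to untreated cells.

A difference at one dose would not establish selective bacterial activity. Broth alone can separate cell lines: plain MRS halves the MTT signal of BEAS-2B at a tenth of the concentration needed for H69. Our broth and lines may behave otherwise, so their tolerance will be measured first.

Both lines will spend 48 hours in uninoculated, pH-matched broth, serially halved from 40% to less than 0.1%. Plates will include untreated wells and cell-free blanks. Each line's maximum permitted dose will be the highest leaving about 90% of its untreated signal, and the lower of the two will govern the comparison. Higher doses will be excluded, since normalising to broth does not undo injury.

If 15% qualifies, it will be retained. Otherwise, we will look for any activity that persists at lower doses, pairing supernatant with broth in twofold steps from 4% to 0.0625%.

The endpoint will be the blank-corrected supernatant signal divided by that of matched broth. We will report selectivity only if this ratio is reproducibly lower in HT-29 at doses permitted for both lines.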